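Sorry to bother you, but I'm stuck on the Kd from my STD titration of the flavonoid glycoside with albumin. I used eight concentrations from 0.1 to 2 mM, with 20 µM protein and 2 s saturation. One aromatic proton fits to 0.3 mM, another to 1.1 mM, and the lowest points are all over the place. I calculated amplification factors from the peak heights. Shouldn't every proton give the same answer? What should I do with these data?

There is one Kd for a single site, but fixed-time STD gives proton-dependent apparent values because relaxation and rebinding distort the response. Your 0.3 mM is probably closer, though both may be overestimates. Report them as apparent and repeat using initial slopes.

- Record 0.5, 1, 2, 3 and 5 s saturation at each concentration. Fit amplification factors to AFmax[1 − exp(−kt)], then fit AFmax × k against concentration.
- The low points are probably noisy, so quadruple their scans and use integrals, since linewidths change during titration.
- Keep any DMSO constant, and run 2 mM ligand alone, because flavonoids aggregate. STD there, or concentration-dependent shifts, means you should lower the range.

If protons still disagree, suspect multiple albumin sites and try warfarin or ibuprofen competition, or ITC.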